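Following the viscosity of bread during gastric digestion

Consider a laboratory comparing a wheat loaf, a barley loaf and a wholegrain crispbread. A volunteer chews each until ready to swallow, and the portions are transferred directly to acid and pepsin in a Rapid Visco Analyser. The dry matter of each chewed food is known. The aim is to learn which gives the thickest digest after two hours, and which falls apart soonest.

The cup needs preparing first. Chewed bread forms a cohesive lump that can circle a smooth cup with the paddle, so the reading poorly represents the digest. Trimming the paddle probably worsens this, since the lump needs something stationary to break against.

Keep the standard paddle and fix three plastic baffles, each 1 × 1 × 50 mm, vertically to the wall, 120° apart. Clearance falls to about 1 mm. Confirm free rotation and that the fixing withstands warm acid.

Discard the first three boluses. Weigh out 3.1 g divided by the dry matter fraction, add water to 25% solids, and dilute 1:1 with gastric fluid containing pepsin and enough acid for pH 3. Run randomised triplicates at 120 rpm and 37 °C for 120 minutes, logging every second.

The final baseline gives a comparative viscosity. Brief spikes probably mark fragments catching at the baffles, so leave them unsmoothed: their earlier disappearance suggests faster disintegration. These settings have had limited testing, so check a pilot for a riding lump and wet-sieve the neutralised digest.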